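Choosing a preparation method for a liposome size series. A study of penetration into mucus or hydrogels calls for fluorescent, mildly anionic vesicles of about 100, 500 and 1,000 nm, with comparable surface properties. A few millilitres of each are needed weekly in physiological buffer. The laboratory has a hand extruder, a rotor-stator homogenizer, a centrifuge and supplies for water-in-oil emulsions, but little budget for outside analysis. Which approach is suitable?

Extrusion, with centrifugation to narrow the larger sizes, is the best starting point. One lipid mixture keeps the extruded surfaces comparable, whereas emulsion routes risk residual oil and direct homogenization gives broad distributions.

Fusing small vesicles inside droplets in fluorinated oil gives about 500 nm, but can roughly double the DOPG fraction, possibly through DOPC loss into the oil. That size would then be more negative than the others. Compensating means adjusting the starting mix from measured lipid retention and verifying the product by LC-MS, which would strain the budget.

For extrusion, try DOPC with 10 mol% DOPG and 0.2 mol% fluorescent lipid, hydrated at 5 mg/mL in buffered saline. Include 3 to 5 mol% PEG-lipid throughout if mucus adhesion would mask the size effect. For the smallest vesicles, freeze and thaw five times, then extrude 21 times through 100 nm pores.

Large pores yield broad, often undersized populations, so skip freezing and make only about five passes through 800 nm and 2 µm filters for the other two. Pellet these, starting around 15,000 g and 3,000 g respectively for 20 minutes, and discard the small vesicles in the supernatant. Hydrating all three in isotonic buffered sucrose instead, then exchanging into saline, makes pelleting much easier.

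Expect some overlap and multilamellarity. Spend the analysis budget on initial sizing and zeta potentials, then monitor weekly batches by fluorescence microscopy, estimating size from diffusion in buffer. Small contaminants matter most, as they can masquerade as penetration by large vesicles.

Emulsion transfer is worth trying if the large vesicles must be mostly unilamellar or carry costly cargo. If tight sizes matter more than deformability, use PEG-coated fluorescent beads.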